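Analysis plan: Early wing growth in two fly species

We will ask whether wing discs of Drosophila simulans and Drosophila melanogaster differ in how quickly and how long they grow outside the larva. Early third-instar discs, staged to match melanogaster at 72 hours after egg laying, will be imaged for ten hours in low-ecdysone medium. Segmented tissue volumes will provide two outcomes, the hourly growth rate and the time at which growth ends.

Primary cultures will contain adenosine deaminase at 8.3 ng/ml, because adenosine can curb proliferation and unequal sensitivity to it could resemble an evolved growth difference. Methoprene will be excluded for lack of reported benefit. Evidence for the enzyme is qualitative and may not transfer to simulans, so each species will have vehicle-treated sibling controls. We will compare hourly values of ln(V₂/V₁)/(t₂ − t₁). Any plateau that the enzyme delays will be classed as dependent on the medium. Insulin requirements and intrinsic limits will be considered only after this check.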